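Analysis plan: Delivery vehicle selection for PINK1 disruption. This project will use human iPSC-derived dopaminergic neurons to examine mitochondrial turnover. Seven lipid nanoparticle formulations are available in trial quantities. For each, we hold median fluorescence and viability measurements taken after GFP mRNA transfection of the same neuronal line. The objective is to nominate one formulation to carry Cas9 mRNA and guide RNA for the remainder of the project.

**Eligibility.** Fluorescence will establish delivery only, and low brightness will not exclude a candidate. Editing requires a long transcript and a guide in one cell, and this change of cargo can overturn even a several-fold reporter lead. The frequency of such reversals is not established, so neither direction will be presumed.

**Data to collect.** All tolerated formulations that deliver will carry Cas9 mRNA and an identical chemically modified guide (1:1 by mass). At least three wells will receive 125 ng total RNA per 20,000 cells in 100 µL. Three more will receive a lower dose to reveal differences masked by saturation.

**Primary endpoint.** Selection will rest on the sequenced indel fraction at day 14, allowing for slow accumulation in neurons. For formulations A and B at matched dose, we will report R = mean indel fraction of A / mean indel fraction of B, together with viability.

**Decision rule.** The leading editor will be adopted if its advantage persists in an independent particle preparation and differentiation. Differences within batch variation will be resolved by toxicity and cost. Any cargo change will reopen selection.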